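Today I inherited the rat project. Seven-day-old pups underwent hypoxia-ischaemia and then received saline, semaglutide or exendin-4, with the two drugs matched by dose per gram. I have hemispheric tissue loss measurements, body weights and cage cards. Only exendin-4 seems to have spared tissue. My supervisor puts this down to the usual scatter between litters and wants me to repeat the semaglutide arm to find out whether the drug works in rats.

An unchanged repeat could reproduce a bias. In injured mouse pups, semaglutide can cause prolonged hypoglycaemia and deaths at a dose where exendin-4 does not, probably hiding its protection. I cannot assume rats behave alike, so I will check the cards for deaths and measure glucose in injured pups from every arm, before injection and after 30 minutes, 2 hours and 24 hours. If it falls, I will compare saline, our dose and a lower one, each with and without oral glucose, starting at 2 mg/g and confirming correction.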